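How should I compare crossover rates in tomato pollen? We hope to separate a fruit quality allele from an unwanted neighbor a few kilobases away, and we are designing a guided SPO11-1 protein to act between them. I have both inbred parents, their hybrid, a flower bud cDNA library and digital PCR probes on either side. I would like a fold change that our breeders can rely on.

Start by finding out how many recombinants your assay invents. Combine pollen from the two inbreds, then sort and type those nuclei alongside the engineered and unmodified hybrids. Anything scored as recombinant in the combined sample is an artifact. A few per thousand would be enough to rival the true rate in a short interval.

Express each rate per genotyped nucleus and use (engineered − artifact)/(unmodified − artifact). Simple division understates an increase because both hybrids carry the same added error. Give your breeders both ratios, with uncertainty from all three samples.

Also, amplify SPO11-1 from genomic DNA before relying on that library. The rice dCas9 fusion rescues spo11-1 sterility when it keeps its introns, while the cDNA form under the same promoter does not and is unlikely to stimulate anything. Tomato may differ, so test rescue in a null against dCas9 alone and look for intact fusion in anthers.

Labs have had mixed success with targeting. Repeat the measurement in heterozygous offspring before promising a gain.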